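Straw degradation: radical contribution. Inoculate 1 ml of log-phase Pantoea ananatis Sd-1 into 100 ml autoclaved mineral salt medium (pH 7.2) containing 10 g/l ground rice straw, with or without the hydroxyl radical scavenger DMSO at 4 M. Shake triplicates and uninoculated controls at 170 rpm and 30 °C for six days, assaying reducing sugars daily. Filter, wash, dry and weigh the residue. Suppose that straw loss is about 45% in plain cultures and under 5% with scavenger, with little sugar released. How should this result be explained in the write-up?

Let's first convert the scavenger concentration. At 78 g/mol, 4 M DMSO is about 310 g/l, or 28% by volume. To attribute the lost degradation to radical scavenging, we need the bacteria to grow and secrete enzymes about equally well in both sets of flasks.

Could they? Tens of millimolar DMSO would usually be tolerated, but bacteria of this kind are generally inhibited at several percent and stop growing at roughly 10 to 15%. We are well beyond that, with severe osmotic and membrane stress acting on a 1% inoculum that must multiply before it can degrade much straw. Growth failure alone could easily explain the entire drop from 45% to under 5%.

Does the low sugar help us distinguish the explanations? It does not, because an inactive culture makes neither hydrolytic enzymes nor radicals. The small remaining weight loss could simply be soluble material leaching from the straw, which we can check against the uninoculated flasks.

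We should write that 4 M DMSO almost abolished degradation, most likely by preventing growth or killing the inoculum, and that this comparison cannot establish or quantify a hydroxyl radical contribution. To test that contribution, we would repeat with a dose series around 10 to 100 mM, confirming unchanged growth by viable counts, since straw interferes with turbidity. We would also check that cellulase and xylanase activities are preserved and that a hydroxyl radical probe signal falls. Reduced straw loss under those conditions would support a role for radicals.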